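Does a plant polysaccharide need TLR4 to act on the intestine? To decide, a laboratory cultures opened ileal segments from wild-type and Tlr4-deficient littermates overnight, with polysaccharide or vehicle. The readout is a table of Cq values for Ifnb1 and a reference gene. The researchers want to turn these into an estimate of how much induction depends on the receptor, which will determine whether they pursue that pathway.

A hasty comparison of the lifted segments could find both genotypes equally flat and dismiss the receptor, even if it controls a strong response. To see why, follow the transcripts.

During culture, villi separate from the wall and enter the medium. Let them hold a share w of baseline target transcripts, leaving 1 − w in the segment. Suppose treatment multiplies villus expression by F, while wall expression and reference transcripts stay constant.

The segment alone then gives (1 − w)/(1 − w) = 1, whatever F is. Its RNA yield and reference Cq still look normal.

Everything lysed together gives (1 − w) + wF = 1 + w(F − 1). With hypothetical values of w = 0.05 and F = 7, that is only 1.3.

The villi alone give wF/w = F. Only this sample preserves the full effect that the genotypes are supposed to differ in, which dictates the procedure.

1. Pair treated and vehicle segments within each mouse by Peyer's patch status, and balance that status between genotypes. F can be larger in villi from patch-bearing segments, so imbalance could imitate receptor dependence.
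2. Harvest on ice. Rinse the segment and well with cold PBS, and pool the rinses with all the medium using a wide-bore tip.
3. Sediment the villi, taking 500 × g for five minutes at 4 °C as an unvalidated first setting. Lyse them immediately, and extract the segment independently.
4. For each mouse, fraction and segment type, calculate ΔCq = Cq(target) − Cq(reference), then L = vehicle ΔCq − treated ΔCq.
5. Estimate D = mean wild-type L − mean knockout L, with a confidence interval across mice. Then 2^D is the ratio of their fold inductions.

Interpret D where wild-type tissue actually responds. The assumption of a silent wall rests on little evidence and varies with stimulus, so test both fractions. Inspect pellets for villi, and compare their RNA yield and integrity across all four groups, since unequal shedding or survival could distort D.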